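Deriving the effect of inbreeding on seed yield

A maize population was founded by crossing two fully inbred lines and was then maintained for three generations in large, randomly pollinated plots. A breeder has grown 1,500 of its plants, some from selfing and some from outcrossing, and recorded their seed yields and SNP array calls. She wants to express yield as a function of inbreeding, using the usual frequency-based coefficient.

When rare recessives drive depression, chance homozygosity at common SNPs attenuates the F_UNI slope, favouring runs of homozygosity. Here, two inbred founders put every segregating allele, causal or marker, near frequency one half, so that problem is absent.

At this frequency, F_UNI scores homozygotes +1 and heterozygotes −1. Heterozygosity at segregating markers is therefore H = (1 − F_UNI)/2. With dominance effects d, expected yield is a constant plus HΣd, giving a slope of −Σd/2.

Regress yield on F_UNI as planned. Evidence on estimators is mixed, so confirm that marker frequencies cluster near one half.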